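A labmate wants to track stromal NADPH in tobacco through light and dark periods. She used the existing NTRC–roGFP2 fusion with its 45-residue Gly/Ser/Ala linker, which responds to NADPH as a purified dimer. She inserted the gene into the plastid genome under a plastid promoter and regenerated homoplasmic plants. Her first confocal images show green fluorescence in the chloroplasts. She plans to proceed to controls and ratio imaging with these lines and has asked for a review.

Her plan is sound, and she should keep the construct. Linker length matters when a fusion is made in the cytosol and must be imported into chloroplasts or mitochondria. In that situation, a 45-residue linker can prevent this sensor from accumulating, and a 30-residue version would be the first thing to build. Her gene is in the plastid genome, so the protein is translated in the stroma and never crosses the envelope. There is no import step to rescue, and the usual validation can go ahead.

1. She should document localization by imaging the sensor together with chlorophyll fluorescence. Untransformed leaves imaged at the same settings will show how much background each excitation wavelength produces.

2. She should make the inactive control by changing all four NTRC active-site cysteines to serines. It should retain the 45-residue linker and be expressed from the same plastid site, so that it differs only in catalytic activity.

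3. She should confirm that the purified control dimer lacks the NADPH response of the active dimer. Monomer fractions are unsuitable, because even the unmutated monomer does not respond.

4. She should perturb NADPH supply in leaves, for example with light and dark transitions, and record the background-corrected 405/488 nm excitation ratio in both lines. Any change shared by the inactive control cannot be credited to NADPH sensing through NTRC.

5. She should calibrate within the chloroplasts by fully reducing and then fully oxidizing the sensor. Dithiothreitol and peroxide establish the ends of the range, but they do not demonstrate sensing, because roGFP2 responds to them in the control too.

6. She should run time-matched untreated samples, mounted in the same buffer, to separate drift from the effect of illumination.

If the active line responds beyond both controls, she can use her existing plants for the planned measurements.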